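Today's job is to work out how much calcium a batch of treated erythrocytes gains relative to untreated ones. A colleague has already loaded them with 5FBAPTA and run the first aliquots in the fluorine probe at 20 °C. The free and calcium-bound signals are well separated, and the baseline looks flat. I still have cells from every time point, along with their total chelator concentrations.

Most people would divide the bound area by the sum of both peaks. That would cost me perhaps a third of the chelated calcium, which seems to sit in a protein-associated complex invisible at this temperature. That share is tentative, so I'll measure it. I'll wash in calcium-free saline, freeze and thaw, and take relaxed spectra at 37 °C. The broad area P near 7.3 ppm belongs with bound B, rather than free F, making my fraction (B + P)/(F + B + P). Its change, times total chelator, gives the gain.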